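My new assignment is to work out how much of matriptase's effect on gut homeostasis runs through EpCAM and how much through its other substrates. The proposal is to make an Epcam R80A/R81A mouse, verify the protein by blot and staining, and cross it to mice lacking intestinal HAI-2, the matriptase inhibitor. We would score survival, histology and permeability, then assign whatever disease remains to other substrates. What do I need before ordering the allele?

That subtraction requires an EpCAM that still works, and R80A/R81A won't give me one. Homozygotes leak severely and die at two to three weeks, much like knockouts. Abundance and membrane localization look normal, and the human version dimerizes in cells, so I could pass every routine check and then blame other substrates for damage my allele caused. The reason is unsettled. It might block a needed cleavage too completely, or it might distort the loop.

I'll change only Arg80, to glutamine, although leucine would also do. Either removes roughly four-fifths or more of the excess cleavage that follows HAI-2 loss. I must still plan for colonic damage, a milder leak and a lifespan of two to three months.

First, I'll co-express R80Q with matriptase and blot for cleavage beside wild type. Only if it remains readily cut will I try a conservative change at Arg81 and validate afresh.

Second, I'll compare the first homozygotes with wild-type littermates, Epcam knockouts and intestine-specific matriptase knockouts, following survival and examining histology and permeability at about three weeks. The two knockouts must separate for me to place my allele. Resembling the matriptase knockout would be encouraging, without proving a common mechanism.

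Third, I'll measure cleavage in tissue, because R80Q looks fully resistant in cells yet is still cut somewhat in HAI-2-deficient intestine.

Fourth, I'll include intestinal matriptase deletion in the rescue crosses.

Is the single substitution sure to deliver a rescue and a clean answer? No. Mice lacking intestinal HAI-2 die at about a week with or without it, while also deleting intestinal matriptase on the R80Q background extends survival to about three weeks. Other substrates could explain that gap, but residual EpCAM cleavage keeps me from assigning it all to them.

I'll order R80Q, and start the crosses only once it proves distinct from the Epcam knockout.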